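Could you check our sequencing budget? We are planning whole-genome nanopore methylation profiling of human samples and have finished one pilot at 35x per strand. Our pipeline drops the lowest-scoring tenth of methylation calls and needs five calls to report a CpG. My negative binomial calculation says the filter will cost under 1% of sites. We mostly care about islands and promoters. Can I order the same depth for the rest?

Count the pilot's actual losses in your target regions before ordering. Your calculation spreads rejections evenly, but they pile up at particular sites. Around a tenth of island positions can vanish while mean depth barely moves. That estimate has narrow support, so let your pilot decide.

1. Fix one confidence cutoff for the whole genome. Tabulate total calls N and passing calls V per site, treating strands as you finally will.
2. Divide the number of sites with N ≥ 5 but V < 5 by all sites in each category: islands, GC bins, and promoters split at an observed-to-expected CpG ratio of 0.6. List N < 5 separately.
3. Base power on the observed V values in your targets.
4. Mark survivors with (N − V)/N above 0.1, and analyze with and without them.
5. Compare lost, marked and unmarked sites with any bisulfite data, since unmethylated sites seem more likely to disappear.

If losses matter, test another caller or a looser cutoff, checking accuracy again. Extra sequencing may recover few of these positions.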